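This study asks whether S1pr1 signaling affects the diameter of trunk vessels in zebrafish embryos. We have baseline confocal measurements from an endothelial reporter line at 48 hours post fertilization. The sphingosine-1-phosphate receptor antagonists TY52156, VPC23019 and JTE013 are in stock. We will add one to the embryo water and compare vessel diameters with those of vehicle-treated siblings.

We will select the antagonist by overexpression rescue, because mammalian labels can mislead in zebrafish. TY52156, nominally an S1PR3 blocker, acts selectively on S1pr1 at 100 µM. At 50 µM, VPC23019 appears broadly active, while JTE013 fails to rescue S1pr2 overexpression.

Since this evidence is limited, we will inject s1pr1, s1pr2, s1pr3a and s1pr5a mRNAs separately into one-cell embryos, apply each drug or vehicle from 5.5 to 24 hours, and compare the fractions affected. TY52156, our first candidate, will enter the diameter analysis only if it rescues the S1pr1 phenotype alone.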